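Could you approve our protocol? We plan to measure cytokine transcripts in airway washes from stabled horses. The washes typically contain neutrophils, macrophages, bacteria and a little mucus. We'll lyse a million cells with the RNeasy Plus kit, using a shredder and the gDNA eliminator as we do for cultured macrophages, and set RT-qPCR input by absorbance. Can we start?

Not quite yet. Your procedure earned its reputation on material that opens easily, and you are moving it to a mixture with tougher components. A chemical step can work perfectly on exposed molecules and miss the same molecules inside a resistant casing. People who make peptides in leaky E. coli meet this when acid extraction misses nearly all the product in reactor fluid, probably because membrane vesicles enclose it.

Your casing would be the bacterial wall. Human sputum RNA keeps bacterial DNA despite the eliminator, probably because bacteria survive the buffer and the column takes only free DNA. I suspect the same of horse washes, although that needs testing. The DNA would raise your absorbance, leaving each reaction short of RNA and making cytokine transcripts look scarcer.

Split a few washes. Process half as planned, and vortex the other half in Buffer RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin for 1 minute at 12,000 × g before loading the eliminator. Then run universal bacterial PCR on both RNAs without reverse transcription, including a no-template control. If a band appears only without beads, adopt them. In sputum they can make that DNA undetectable, sparing the RNA the damage of repeated DNase treatment.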